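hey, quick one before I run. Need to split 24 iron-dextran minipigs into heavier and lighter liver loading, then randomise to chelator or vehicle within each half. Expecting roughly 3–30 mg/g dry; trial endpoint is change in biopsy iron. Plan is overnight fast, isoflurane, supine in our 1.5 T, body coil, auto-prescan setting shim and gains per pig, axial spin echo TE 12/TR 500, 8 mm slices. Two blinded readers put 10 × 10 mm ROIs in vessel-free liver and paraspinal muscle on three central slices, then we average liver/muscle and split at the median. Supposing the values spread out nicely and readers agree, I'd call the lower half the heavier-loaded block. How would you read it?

Liver iron speeds transverse relaxation, so heavier loading should lower the liver-to-muscle ratio. The scan only needs to rank animals well enough to form two blocks, since biopsy supplies the endpoint.

The main physical risk is that heavily loaded livers sink into the noise. At 1.5 T, rough liver T2 values would be 15 to 20 ms at the light end, 6 ms mid-range and 4 ms at the heavy end. A 12 ms spin echo would retain roughly a half, an eighth and a twentieth of the signal, respectively. The heaviest animals may bunch together, but they would still fall in the correct half, and 8 mm slices should leave usable signal near the median. A gradient echo at the same echo time would be much more vulnerable. Iron also shortens T1, which brightens liver at TR 500, but that gain is too small to reverse the ordering over this range.

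Per-pig prescanning changes absolute intensity, but receiver gain cancels in a ratio taken within one image. The body coil avoids the steep sensitivity falloff of surface coils, and the spin echo refocuses static shim errors. Iron dextran could darken the reference muscle somewhat, although liver uptake should dominate greatly. Fat could brighten the liver, but nothing stated suggests enough steatosis to compete with a tenfold iron range. Breathing artifacts and patchy loading may swap animals near the median, where their loading is similar anyway. Because treatment is randomized within each block, such swaps cost a little precision without biasing the comparison.

Go ahead as planned. Given a good spread and reader agreement, the lower-ratio half is very likely the heavier-loaded block, and the risk of misclassification large enough to harm the trial is low.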